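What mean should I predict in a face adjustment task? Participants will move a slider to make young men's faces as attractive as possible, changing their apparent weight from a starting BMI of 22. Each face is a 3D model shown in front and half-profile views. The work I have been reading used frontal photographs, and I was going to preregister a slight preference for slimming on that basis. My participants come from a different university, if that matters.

Predict roughly 22, with little or no slimming. Preferred facial weight depends strongly on presentation: frontal photographs get slimmed by around a unit, and that preference tends to vanish in two-view 3D. Swapping raters usually changes little. Borrow an estimate from your own format, or add about 1.4 BMI units to a photographic one.

That adjustment has narrow support, limited to a few young white male faces. To check it, have the same participants adjust both formats in randomized blocks, then average their 3D-minus-photograph differences.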